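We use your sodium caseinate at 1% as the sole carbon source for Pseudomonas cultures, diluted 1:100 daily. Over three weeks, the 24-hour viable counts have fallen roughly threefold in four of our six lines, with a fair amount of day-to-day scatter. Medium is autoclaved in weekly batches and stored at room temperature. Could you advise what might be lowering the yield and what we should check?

The likeliest cause is the spread of protease-deficient mutants, often lasR mutants in P. aeruginosa. They exploit their neighbours' casein digestion and lower the yield, whereas faulty medium should affect all six lines. I would check in this order:

1. Patch about 100 colonies per line onto skim milk agar, well spaced. More halo-negative colonies in the four declining lines would support this. P. aeruginosa rpoS mutants make normal halos but cheat on a secreted aminopeptidase, so also check whether halo-positive colonies grow like your ancestor with N-acetyl-L-glutamate as sole nitrogen source. These mutants usually cannot.
2. Grow your frozen ancestor and current lines in fresh and week-old medium. If the ancestor also yields poorly, check pH, precipitation, magnesium and autoclave time, then try another caseinate lot.
3. Vortex thoroughly and count triplicate dilution series, since clumping lowers and scatters counts.

Freeze all six lines now. If mutants are responsible and you need steady yields, restart from frozen stock weekly.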